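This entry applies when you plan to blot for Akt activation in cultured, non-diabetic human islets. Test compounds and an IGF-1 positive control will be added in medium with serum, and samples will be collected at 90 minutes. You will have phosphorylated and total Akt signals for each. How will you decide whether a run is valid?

Do not reject a run just because the IGF-1 lane is flat. IGF-1 alone can leave these islets near baseline, while IGF-1 together with MSDC-0160 increases phosphorylation at Thr308 and Ser473. The cause remains unknown. Not every lab sees this, so test vehicle, each agent and both on your islets, comparing phospho-Akt/total Akt within each donor across several donors. When IGF-1 reliably works alone, keep it. When nothing works, check the ligand and blot in cells known to respond. When only the combination works, judge your runs by the combination.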